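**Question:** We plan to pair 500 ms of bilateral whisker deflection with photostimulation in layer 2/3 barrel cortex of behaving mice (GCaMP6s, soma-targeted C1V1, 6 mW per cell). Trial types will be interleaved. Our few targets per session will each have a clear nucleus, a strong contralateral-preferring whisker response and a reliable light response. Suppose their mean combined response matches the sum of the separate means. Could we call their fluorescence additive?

**Best answer:** People will mention bleaching, but interleaving spreads that evenly across conditions.

I'd ask who goes into the mean, since a figure covering unlike individuals understates whatever is peculiar to some of them. A fracture calculator that lumps all previous breaks together, for instance, underestimates risk after vertebral ones. In barrel cortex, untuned and ipsilateral-preferring neurons fall about 0.1 ΔF/F below the sum, and averaging them with well-driven cells would soften that deficit.

But every one of your targets is strongly driven and prefers the contralateral side. Under your conditions, those are just the cells that match the linear sum on average. So yes, report approximately additive fluorescence for this population. Give the ordinary mean difference from the sum with its confidence interval, and deduct nothing for inhibition.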